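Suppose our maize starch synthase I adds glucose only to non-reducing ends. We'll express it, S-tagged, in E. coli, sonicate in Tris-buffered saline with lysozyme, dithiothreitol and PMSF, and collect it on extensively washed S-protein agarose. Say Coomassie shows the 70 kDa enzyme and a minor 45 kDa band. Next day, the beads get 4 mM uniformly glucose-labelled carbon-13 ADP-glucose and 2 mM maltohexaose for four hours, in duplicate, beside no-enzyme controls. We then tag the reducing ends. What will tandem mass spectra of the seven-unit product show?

One transfer adds a glucose containing six carbon-13 atoms to unlabelled maltohexaose, giving maltoheptaose 6.02 Da heavier than normal. Addition at the non-reducing end places that residue at the opposite end from the tag, provided nothing rearranges the chain.

The 45 kDa band deserves consideration because it could be an E. coli enzyme, and no-enzyme controls would not reveal its activity. The most troublesome contaminant would be amylomaltase, which shuffles glucosyl units between maltodextrins, but it is about 78 kDa. Maltodextrin phosphorylase is about 90 kDa and has no added phosphate to work with. A synthase fragment or an abundant host protein such as EF-Tu is a likelier identity. To change the answer, a contaminant would have to survive extensive washing and remodel a large share of the product. That is unlikely, and it would reveal itself through shortened chains and heptamers containing zero or several labelled residues.

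Fragmentation can also blur position, since two cleavages can generate internal ions that resemble unlabelled non-reducing-end fragments. Fragments retaining the tag avoid this ambiguity, so the assignment should rest on them. Further elongation simply produces longer chains, which precursor selection excludes.

The spectra should therefore show a precursor 6 Da above ordinary tagged maltoheptaose, with the label confined to the non-reducing terminal residue. The first residue lost will be 168 Da, giving a Y6 ion identical in mass to tagged, unlabelled maltohexaose, followed by steps of 162 Da. All the tag-bearing ions from Y1 to Y6 will be unshifted, while B and C ions containing the non-reducing terminus will be 6 Da heavier.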